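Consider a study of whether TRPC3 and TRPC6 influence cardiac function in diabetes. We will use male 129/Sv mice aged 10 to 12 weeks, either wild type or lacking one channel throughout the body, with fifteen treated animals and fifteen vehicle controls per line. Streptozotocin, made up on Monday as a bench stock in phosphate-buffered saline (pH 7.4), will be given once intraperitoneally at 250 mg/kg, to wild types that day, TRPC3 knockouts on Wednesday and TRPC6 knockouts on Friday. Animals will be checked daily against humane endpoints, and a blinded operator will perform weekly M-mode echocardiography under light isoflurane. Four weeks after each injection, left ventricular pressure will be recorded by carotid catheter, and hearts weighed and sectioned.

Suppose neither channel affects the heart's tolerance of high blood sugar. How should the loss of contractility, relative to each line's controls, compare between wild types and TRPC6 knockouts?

Think about what the streptozotocin experiences between Monday and Friday. It is a nitrosourea, most stable near pH 4 to 4.5, and it starts decomposing as soon as it meets phosphate at pH 7.4. At room temperature its useful life in that buffer is roughly minutes to hours. To kill a beta cell, it must arrive intact, enter through GLUT2 and methylate DNA there. Molecules that break down in the tube spend their reactivity on the buffer.

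Monday's wild types, if injected promptly, receive much of a very large dose. They lose their beta cells, become severely hyperglycaemic within days and spend nearly four weeks diabetic, with some likely to reach humane endpoints. Friday's TRPC6 knockouts receive a solution about 96 hours old. Even with a generous half-life of twelve hours, that leaves roughly 1 mg/kg of the intended 250, far below a diabetogenic dose. Wednesday's TRPC3 knockouts would get only about 16 mg/kg on the same assumption.

The lines might also differ in their intrinsic sensitivity to the drug, since the channels are missing throughout the body. However, a fresh 250 mg/kg dose should overwhelm modest differences in beta cell susceptibility, and these would be tiny beside a dose difference of a hundredfold or more. Your vehicle controls cannot correct for that, because stock age coincides exactly with genotype.

So although equal diabetes would give equal losses, I expect wild types to lose contractility while TRPC6 knockouts show little or no loss against their controls. Deleting TRPC6 will look protective simply because those mice never became diabetic. Dissolve the drug in cold citrate buffer at pH 4.5 immediately before each session, inject within about fifteen minutes, and include all three lines on each dosing day. Confirm comparable blood glucose at about three days and weekly thereafter before comparing the hearts.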